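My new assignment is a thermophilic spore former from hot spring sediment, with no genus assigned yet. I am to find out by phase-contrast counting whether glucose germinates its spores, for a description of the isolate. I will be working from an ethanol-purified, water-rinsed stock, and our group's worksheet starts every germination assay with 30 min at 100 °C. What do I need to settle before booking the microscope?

I need to decide whether this stock should be heated at all. In *Geobacillus* and *Parageobacillus*, ethanol purification doubles as activation, and subsequent heating removes nearly the whole glucose response, even though heat works well on water-washed spores. My organism lies outside that evidence, so I will regard the worksheet as a risk here without assuming it must fail. I do not want a preparation artefact entered in the description as "glucose-negative".

My default is therefore no heat. Since the isolate is unfamiliar and I do not know what activation it needs, I will divide the stock, give half the 100 °C treatment and 15 min on ice, and assay both halves together in 100 mM glucose. I will count 100–150 spores in each, treating dark and grey as germinated.

Should neither respond, my next moves are heated water-washed spores, a review of sporulation conditions, and plating on rich agar. If it behaves like *Geobacillus*, only the unheated half will darken. I will work unheated unless the heated half germinates well and at least matches it.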